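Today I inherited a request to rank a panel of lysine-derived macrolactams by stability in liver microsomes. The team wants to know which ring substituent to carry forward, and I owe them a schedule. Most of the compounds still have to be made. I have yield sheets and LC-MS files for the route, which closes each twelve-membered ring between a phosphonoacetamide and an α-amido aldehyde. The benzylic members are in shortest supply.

My ranking will have gaps unless the reluctant rings close, so precursor redesign comes first. I'll reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde, putting dimethoxybenzyl (Dmb) on the ε-nitrogen, and then phosphonoacetylate there. Coupling, oxidation and olefination follow.

I must resist bending the chain at its central amide. Dmb beside the aldehyde could cost me all the product, with congestion probably overriding any gain in folding. Since precedent is sparse, I'll verify one benzylic closure before promising dates. Warm TFA/thioanisole will then remove Dmb and Cbz, so that I assay the intended compounds.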